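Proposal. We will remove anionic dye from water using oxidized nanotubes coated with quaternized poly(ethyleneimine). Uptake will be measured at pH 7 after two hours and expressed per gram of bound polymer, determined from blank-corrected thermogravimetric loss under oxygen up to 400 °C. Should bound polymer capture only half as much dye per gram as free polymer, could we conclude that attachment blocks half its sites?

Review. The argument rests on its denominator, a gross weight change treated as one substance. Other matter caught in such a figure enlarges it, and shrinks every quantity divided by it. Seaweed processors run into this when they weigh a calcium precipitate as alginate, although it can consist largely of other material.

In your case, any nanotube carbon that burns will be entered as polymer that captured no dye. Fully accessible polymer could then look half blocked, and you might spend months redesigning a sound attachment method.

This is a real risk with your material. Under oxygen, oxidized tubes bearing such polyamines seem to be consumed along with them, well below the temperature at which the blank burns. The resulting overestimate can be two- to threefold, enough to explain your entire supposed effect.

Please budget for CHN analysis of the starting tubes, the same quaternized polymer with the same counterion, and the washed, dried sorbent before it meets any dye. Grams of polymer per gram of sorbent equal (N_sorbent − N_tubes)/(N_polymer − N_tubes). Use that value to normalise uptake before drawing conclusions about blocked sites.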